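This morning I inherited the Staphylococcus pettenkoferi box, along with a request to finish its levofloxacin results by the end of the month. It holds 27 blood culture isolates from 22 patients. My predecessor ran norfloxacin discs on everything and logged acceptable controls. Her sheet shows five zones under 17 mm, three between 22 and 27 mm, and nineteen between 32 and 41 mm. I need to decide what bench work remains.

Ordinarily I would mark everything at 17 mm or above as "susceptible, increased exposure" (I), but that cutoff serves the whole genus and sits very low for this species. A typical S. pettenkoferi zone is near 36 mm, and a levofloxacin-resistant one can be 22–25 mm. Good controls cannot expose that mismatch. The three middling isolates are therefore my priority, because they are where a wrong answer would most easily go unnoticed.

First, I will verify the species identifications. Then I will mark every passing zone under about 30 mm as pending and measure its levofloxacin minimum inhibitory concentration (MIC) by broth microdilution.

The five that failed the screen also need MICs, as they might resist norfloxacin alone. Since these are bloodstream isolates and I want to check my threshold, I will include the nineteen with large zones too.

Using EUCAST version 15, I will assign I to MICs above 0.001 through 1 mg/L, and resistant to anything higher. If I cannot get a needed MIC, I will write "not determined" and give the reason.

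Wherever disc and broth disagree, I will run a gradient strip. Sequencing gyrA and parC could add support. Once resistance is confirmed, it goes on the sheet whatever the disc said.

My 30 mm threshold is only a cautious guess built on thin evidence. I will take each patient's first isolate, plot zone against MIC, and place our local threshold near the lower edge of the main large-zone cluster. I will also divide the number of resistant isolates that passed by the total number resistant. That miss rate will have a wide confidence interval with so few patients.

I must not present this as a new breakpoint or assume that all three will be resistant. Our S. aureus screening can carry on as before.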